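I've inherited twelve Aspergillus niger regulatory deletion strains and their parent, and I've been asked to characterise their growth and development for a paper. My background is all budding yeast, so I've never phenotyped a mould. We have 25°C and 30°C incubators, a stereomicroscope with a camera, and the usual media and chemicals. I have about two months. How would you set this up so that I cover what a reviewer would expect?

I'd compare everything with the parent, using three independent spore preparations.

1. Weeks 1 to 2: Verify deletions, match auxotrophies, freeze stocks and start complementation, which reviewers will expect.
2. Weeks 3 to 4: Spot 1,000 conidia centrally on minimal and complete agar at both temperatures. Measure diameters daily for a week, photographing colonies and heads.
3. Weeks 4 to 5: Count conidia per area, score germination at 6 to 10 hours (borrow a compound microscope), and measure liquid culture dry weight, since pellets defeat OD.
4. Weeks 5 to 6: Test carbon sources, pH, salt, peroxide and Congo red, normalising to untreated growth. Sclerotia (hard resting bodies) usually need inducing, so spread about 25 conidia on malt extract agar with and without 1% Triton X-100 at 30°C. Count them per colony on days 6 and 14, trusting zeros only if the parent responds and the mutant grows well.
5. Weeks 7 to 8: Repeat hits alongside complemented strains.

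Unlike yeast, conidia drift, so use a biosafety cabinet and one strain per plate.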